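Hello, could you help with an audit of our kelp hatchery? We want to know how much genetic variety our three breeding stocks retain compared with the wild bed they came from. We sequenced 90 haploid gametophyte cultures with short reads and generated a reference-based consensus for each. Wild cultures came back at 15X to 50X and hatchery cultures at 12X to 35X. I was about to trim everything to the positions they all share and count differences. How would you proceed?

A consensus is built from whichever reads align, and thin coverage tends to miss departures from the reference. Your hatchery stocks could therefore appear depleted just from lighter sequencing. Trimming to universally shared positions can disguise this while throwing away most real variation, because variable positions drop out most.

I would proceed as follows.

1. Mask doubtful calls in each culture. Score each pair as differences per jointly called base, invariant bases included, regardless of gaps in other cultures.

2. Plot depth against distance from the reference and mean distance from a fixed panel similarly related to all four groups.

3. Keep cultures deep enough to lie where the curves flatten. This is the key choice, and evidence from other organisms cannot fix the number for kelp.

4. Average their distances within each group, then divide hatchery π by wild π.

5. For stocks lacking two deep cultures, form that ratio using wild cultures of matching depth over the same regions.

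6. Replot, and correct any residual trend comparable to the apparent loss before replacing broodstock.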